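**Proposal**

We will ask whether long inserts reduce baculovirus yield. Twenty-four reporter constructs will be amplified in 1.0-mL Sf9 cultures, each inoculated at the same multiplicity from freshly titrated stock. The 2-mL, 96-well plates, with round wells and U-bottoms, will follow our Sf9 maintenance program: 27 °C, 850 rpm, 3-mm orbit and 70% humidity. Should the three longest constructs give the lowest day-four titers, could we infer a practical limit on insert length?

**Review**

Unequal starting doses would be the usual objection, but matching the multiplicity from fresh titers answers it.

My concern is that a program meant for cells in one state must carry them through a change in size. Suspension is a contest between mixing and sinking, and sinking speed goes as diameter squared. A setting can thus be adequate on the first day and inadequate by the third without anyone touching it.

Sf9 swell after infection, and an extra quarter in diameter makes them sink roughly 1.6 times as fast. At 850 rpm, expect them to settle while they are producing virus, making titers irreproducible. Three poor wells could then pass for a length limit, and you would abandon usable constructs. Even a real effect would be hard to distinguish from that scatter.

These plates need about 1,200 rpm on a 3-mm orbit, and this applies to amplification as much as to protein expression. That speed is a working value rather than an exact threshold, but it suits high-titer amplification at your volume. Please specify it throughout, with no slowing to spare infected cells. Verify it on swollen cultures by looking for a deposit immediately after stopping and counting the upper liquid before and after resuspension. If the count rises, correct the mixing first. Then amplify long and short constructs in replicate, with flask controls for both.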